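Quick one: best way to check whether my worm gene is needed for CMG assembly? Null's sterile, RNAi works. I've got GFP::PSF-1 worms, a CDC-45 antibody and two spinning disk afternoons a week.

I'd pull down GFP::PSF-1 from control and RNAi embryos and blot for CDC-45, since the two only associate stably within CMG.

1. Feed synchronised worms RNAi from L4 for 24 to 36 hours at 20°C, shortening this if they become sterile. Include empty vector and cdt-1 RNAi as your assembly-defective control.
2. Bleach enough adults for roughly 100 to 200 µl of embryos per condition. Check that their ages match, because older or arrested embryos replicate less.
3. Grind them frozen, extract in about 100 mM potassium acetate with nuclease to release CMG, and bind to anti-GFP beads for 1 to 2 hours at 4°C.
4. Blot inputs and pulldowns for CDC-45 and GFP. Less CDC-45 per PSF-1 across three preps, with normal inputs, supports a defect in assembly or stability.

Use your microscope afternoons to film 10 to 15 embryos per condition every 10 seconds or so, following the female pronucleus from the end of meiosis II, ideally with mCherry::histone. Assembly and activation defects both delay decondensation. PSF-1 present in the nucleus but absent from the condensed chromosomes points to assembly, while persistence on them points to activation. Make this your main assay if embryos are scarce.

If the control pulldown is faint, npl-4 RNAi boosts it by blocking CMG disassembly, but dilute it equally in all conditions. Leave it out when filming, and don't rely on loss of mitotic PSF-1 under npl-4 RNAi, since failed activation can cause that too. If CMG is reduced, check MCM loading next, as a licensing defect would look the same.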